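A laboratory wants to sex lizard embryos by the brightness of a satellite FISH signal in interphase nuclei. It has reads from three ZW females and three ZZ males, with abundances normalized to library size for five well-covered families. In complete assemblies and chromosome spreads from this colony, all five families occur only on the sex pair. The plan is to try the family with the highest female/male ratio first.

A hasty ranking would misjudge W enrichment if the families also had autosomal copies. To see whether that matters here, count what contributes to the reads. A female carries an autosomal amount plus one Z and one W, while a male carries his own autosomal amount plus two Z chromosomes:

R = (A_female + Z + W) / (A_male + 2Z).

Large autosomal terms push R toward 1, and unequal ones can imitate sex linkage. These five families, however, are confined to the sex pair. Both terms are zero, leaving:

R = (Z + W) / (2Z), so W/Z = 2R − 1.

The ratio now rises directly with W enrichment. For instance, R = 3 implies five times as much on W as on Z. It also approximates the female/male contrast in total target per nucleus, which is what the laboratory intends to score. Arm position plays no part in that readout.

Go ahead with the highest-ranked family, and confirm on nuclei of known sex that its signal is easy to read.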